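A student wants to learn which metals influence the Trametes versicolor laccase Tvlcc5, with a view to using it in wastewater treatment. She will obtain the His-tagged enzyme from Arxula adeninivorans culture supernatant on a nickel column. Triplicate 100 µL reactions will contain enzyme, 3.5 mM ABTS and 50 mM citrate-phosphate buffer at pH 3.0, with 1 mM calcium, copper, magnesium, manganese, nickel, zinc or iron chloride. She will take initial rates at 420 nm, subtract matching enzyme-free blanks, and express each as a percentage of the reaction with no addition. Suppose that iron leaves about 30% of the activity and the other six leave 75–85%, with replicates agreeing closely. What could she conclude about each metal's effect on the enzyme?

Each divalent salt also adds 2 mM chloride, which the reference lacks. Chloride inhibits fungal laccases, especially at low pH, so this amount could plausibly remove 15–25% of activity. Six different metals giving nearly identical losses points to their shared anion, and enzyme-free blanks cannot correct for that.

Iron's larger effect needs more than chloride, even at 3 mM from ferric chloride. However, ferrous iron can reduce the coloured ABTS radical, mimicking inhibition.

She should run matched sodium chloride controls, try sulfates, and check iron by oxygen uptake. For now, iron lowers the apparent rate, while the other six metals have no demonstrated effect: their modest inhibition is probably chloride's.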